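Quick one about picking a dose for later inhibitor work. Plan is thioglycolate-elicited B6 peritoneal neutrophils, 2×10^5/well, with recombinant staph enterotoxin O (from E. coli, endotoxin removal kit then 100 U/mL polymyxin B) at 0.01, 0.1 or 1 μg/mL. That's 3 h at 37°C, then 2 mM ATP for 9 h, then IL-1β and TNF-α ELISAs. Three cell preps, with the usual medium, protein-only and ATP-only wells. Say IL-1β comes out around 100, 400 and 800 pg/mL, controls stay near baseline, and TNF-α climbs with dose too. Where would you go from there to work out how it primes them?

The first question is whether residual E. coli LPS could be the priming agent. A cleaned preparation might retain roughly 0.1 to 1 EU/µg, giving 10 to 100 pg/mL LPS at the top dose. Polymyxin B at 100 U/mL is about 10 µg/mL, a mass excess of at least 100,000-fold, so it will not run out. The lowest dose, which already gives a response, would carry only about 1 pg/mL or less before neutralisation. LPS is therefore an unlikely explanation unless removal failed badly. Lipoproteins escape polymyxin, but would have to survive purification in active amounts.

Timing also matters. Three hours is enough to make pro-IL-1β, and ATP activates P2X7 within minutes, so its gradual hydrolysis should not prevent release. Nine hours does allow some cells to die and leak precursor that the ELISA may detect. However, quiet ATP-only wells and rising TNF-α support real, dose-dependent priming, even if some of the measured IL-1β is uncleaved.

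The response rises fourfold over the first tenfold dose step and twofold over the second, suggesting that it is flattening without a demonstrated plateau. Halving it would leave about 400 pg/mL at the top dose and 200 at the middle dose, so the top dose offers more room above baseline.

The sensible reading is that SEO supplies the priming signal and ATP triggers release, making 1 µg/mL (roughly 35 nM) the working dose. The next step is to measure Il1b and Nlrp3 transcripts and pro-IL-1β at 3 hours, before ATP, with IκBα loss and p38 phosphorylation at 15 to 60 minutes. TLR2, TLR4, MyD88 and IKK can then be tested with knockouts or inhibitors added before SEO, with LDH tracking toxicity. Any TLR dependence warrants a protease-digested SEO control before naming a receptor. MCC950 or a caspase-1 inhibitor added just before ATP should reduce mature IL-1β while sparing TNF-α, separating activation from priming.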